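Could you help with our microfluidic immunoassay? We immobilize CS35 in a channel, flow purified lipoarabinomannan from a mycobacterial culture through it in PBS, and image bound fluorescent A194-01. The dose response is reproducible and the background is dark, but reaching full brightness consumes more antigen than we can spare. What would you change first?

Slowing the flow is customary, but longer contact won't uncover epitopes that succinate esters probably obstruct. Remove those esters first. Add one volume of 0.5 N NaOH to your LAM, start with two hours at 37 °C, then neutralize and desalt. This sacrifices the lipid needed for passive coating, but your channel captures through carbohydrate. In a sandwich ELISA, your antibodies need roughly an eighth to a tenth as much treated LAM to saturate. That gain is unverified on chips, so titrate against a mock-treated portion at matched carbohydrate concentrations.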